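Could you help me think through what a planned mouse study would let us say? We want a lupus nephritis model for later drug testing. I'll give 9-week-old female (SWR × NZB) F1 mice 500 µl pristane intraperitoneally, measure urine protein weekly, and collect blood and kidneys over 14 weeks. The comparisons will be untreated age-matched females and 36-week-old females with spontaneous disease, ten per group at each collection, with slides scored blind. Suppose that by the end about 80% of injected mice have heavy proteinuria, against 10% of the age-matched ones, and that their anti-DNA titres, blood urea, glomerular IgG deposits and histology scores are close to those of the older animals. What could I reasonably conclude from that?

The injected mice would be 23 weeks old at the end, so the age-matched group shows how much disease this susceptible cross develops unaided by then. Heavy proteinuria in about eight of ten against one of ten is a large difference, and the comparison with 36-week-old animals indicates its severity.

One concern is that pristane causes peritoneal inflammation, so proteinuria might reflect general illness instead of lupus nephritis. To change the interpretation, that would have to explain most of the renal findings. It would not readily produce anti-DNA antibodies, glomerular IgG deposits, raised urea and matching histology together. The absence of a sham injection matters little for the same reason, since a single needle puncture could not cause this picture.

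Another concern is that similar endpoints can arise through different pathways. Pristane strongly engages TLR7 and type I interferon signalling, so a drug aimed at those pathways could perform differently in induced and spontaneous disease. This is a realistic limit on extrapolating drug responses, but it does not undermine the evidence that nephritis develops earlier.

The reasonable conclusion is that pristane accelerates lupus-like immune-complex nephritis in female (SWR × NZB) F1 mice. It produces heavy proteinuria in about 80% within 14 weeks of injection, with disease at 23 weeks of age resembling that of untreated animals about 13 weeks older on the measures taken. That supports its use as a faster model for drug testing, with the weekly urine results guiding when to start treatment and allowance made for roughly one mouse in five not reaching heavy proteinuria. Identical mechanisms and responsiveness to treatment would remain to be shown, the latter most simply with an established drug such as cyclophosphamide.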